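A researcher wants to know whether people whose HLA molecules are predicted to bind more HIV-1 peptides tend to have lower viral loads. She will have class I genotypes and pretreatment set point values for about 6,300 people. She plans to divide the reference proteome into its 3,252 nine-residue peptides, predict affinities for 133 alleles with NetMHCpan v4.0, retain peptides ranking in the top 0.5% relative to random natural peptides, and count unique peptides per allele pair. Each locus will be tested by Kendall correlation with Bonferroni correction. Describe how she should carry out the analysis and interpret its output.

If I imagine this giving a wrong answer despite clean checks, my first suspect is the 0.5% cutoff, since it defines every count. But it is a conventional strong-binder threshold, chosen without reference to viral load, and ranks avoid favouring alleles merely because their predicted affinities run high. It should retain roughly 16 of the 3,252 peptides per allele, varying with how well HIV matches each motif. Missing weaker epitopes would mostly blur an association. To manufacture one, the errors would have to line up with alleles' effects on viral load, which I have no particular reason to expect. Repeating at 2% is an adequate check.

Working further back, I wonder what else the count represents. Homozygotes will have about half as many peptides, and a protective allele such as B*57 might also have a high count. Either could contribute appreciably to a weak correlation. That would affect the explanation, but it would still be true that people with more predicted peptides tend to have lower loads, which is her question.

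So I would proceed as planned. She should generate the nine-residue windows within each protein, obtain each allele's binders, and take the union for each person's two alleles at each locus, counting shared peptides once. She should then correlate counts with log10 set point using Kendall's tau-b, because ties will be common, with a threshold of 0.05/3, or about 0.017, and report confidence intervals. Repeating among heterozygotes and without B*57 carriers, and checking an ancestry-adjusted regression, will show how general the trend is.

A significant negative tau means that broader predicted binding accompanies lower viral load. I would expect a small effect, clearest at HLA-B. It would not establish that each peptide is presented or recognised, and a null result would mean little monotonic association with this measure at that locus.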